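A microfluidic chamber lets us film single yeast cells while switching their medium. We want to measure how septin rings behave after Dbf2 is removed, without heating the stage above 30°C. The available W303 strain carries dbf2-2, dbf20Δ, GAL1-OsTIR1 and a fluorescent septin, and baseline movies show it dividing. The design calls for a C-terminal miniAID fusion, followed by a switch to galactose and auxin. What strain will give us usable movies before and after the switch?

The usual approach is to tag the kinase directly and treat uninduced cells as normal. Its flaw is that the tag can cost activity before any degradation begins.

Let A be the activity supplied by Dbf2-2, and let T be the minimum needed for proliferation. With DBF20 deleted, nothing else adds to A, and the mutation leaves little margin above T. Tagging retains a fraction f, and induction retains a further fraction d. In this qualitative model, a useful strain must satisfy:

d × f × A < T < f × A.

Direct tagging violates the right-hand condition. Withholding auxin or galactose cannot help, since d does not appear there. Shortening the tag might seem to raise f enough, but one and three miniAID repeats are both lethal. Surviving transformants are therefore likely to be mistargeted or suppressed.

The remaining option is to lower T. Dbf2 promotes Cdc14 release from the nucleolus, and dominant CDC14-TAB6-1 loosens that anchoring. With three repeats, the lowered threshold falls between the uninduced and induced activities. The procedure follows:

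1. Introduce CDC14-TAB6-1 by crossing or integration, and sequence it.
2. Tag dbf2-2 with 3×miniAID-kanMX, select on YPD with G418 at 25°C, and verify the temperature-sensitive mutations.
3. Test both inequalities by spotting clones and their untagged parent at 30°C. Use YPD and 2% raffinose, 1% galactose, with and without 0.1–0.25 mM indoleacetic acid. Only tagged cells on galactose plus auxin should fail.
4. Freeze independent clones, recording their markers and whether wild-type CDC14 remains.
5. Set the filming window from a western time course at 30°C, since falling below T does not mean reaching zero.
6. Film untagged bypass cells under identical conditions, and compare matching cell-cycle stages.

Lowering T also changes the phenotype. Depleted cells can still split their septin rings and rebud, so track budding and lysis, and measure DNA content in parallel.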